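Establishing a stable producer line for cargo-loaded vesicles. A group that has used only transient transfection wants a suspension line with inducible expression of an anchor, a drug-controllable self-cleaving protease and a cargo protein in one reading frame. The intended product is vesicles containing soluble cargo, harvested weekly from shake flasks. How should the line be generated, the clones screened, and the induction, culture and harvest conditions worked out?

I would put a Tet-On cassette into suspension-adapted HEK293 cells using piggyBac, work out conditions on the pool, and then clone. First confirm transiently that the construct loads and releases cargo, with and without protease inhibitor. Cotransfect transposon and transposase at about 4:1, start selection after 48 hours at a dose set by a kill curve (often 1 to 2 µg/ml puromycin), and bank the pool once it recovers, usually in two to three weeks. Lentivirus suits poorly transfectable hosts, while a landing pad is better for comparing several cargoes.

Sort single cells into conditioned medium and expand 50 to 100 clones without induction. Screen for low leak and uniform induced expression, then take about ten into shake flasks. Rank these by cleaved, protease-protected cargo per particle and per ml of culture, and by activity in recipient cells. The highest expressers often grow or load poorly. Bank three mycoplasma-free clones and check their output over about 20 passages.

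Titrate doxycycline from 10 to 1,000 ng/ml. If the protease is NS3, induce without its inhibitor. Cargo loaded under the drug tends to stay tethered even after purification and warming, while uninhibited cleavage appears slow enough to allow both loading and release. Keep one small culture with 3 µM asunaprevir to mark the uncleaved fusion on blots. Other cargoes or proteases may behave differently, so compare any drug schedule against drug-free production, and blot an aliquot over 0 to 24 hours at 37°C before counting on release after purification. If free cargo is scarce, try a DnaB mini-intein modified for C-terminal cleavage before committing to clones.

For weekly harvests, keep an uninduced seed train and induce a fresh flask each time, as continuous induction favours silencing. Use serum-free medium at 37°C, 8% CO2 and about 120 rpm, with flasks a quarter full. Induce at 1 to 2 million cells/ml and compare 48, 72 and 96 hours, keeping viability above 90%. Clarify, filter at 0.45 µm, concentrate by tangential flow and finish with SEC. Freeze aliquots with trehalose and albumin, keeping one batch as a reference.

If cytosolic delivery requires VSV-G, make it inducible too or supply it transiently, because constitutive expression is toxic.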